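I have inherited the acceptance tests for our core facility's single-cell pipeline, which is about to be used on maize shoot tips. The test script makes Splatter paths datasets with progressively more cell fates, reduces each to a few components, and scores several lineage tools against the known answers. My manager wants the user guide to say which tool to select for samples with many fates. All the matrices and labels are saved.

These datasets are made by applying differential expression from one waypoint to the next. Nothing requires a new path to head away from the old ones, so after reduction a tip or fork can land beside an unrelated segment. More fates bring more of these false bridges. Some tools cross them readily and others resist, so our scores could mix up skill at branching with tolerance of a faulty simulation.

Most of my effort belongs in finding the bridges. I will colour each embedding by true branch and look for paths doubling back. Then I will divide the number of nearest-neighbour edges between branches sharing no fork by the total number of edges, in normalized expression and in each embedding. If the ratio is high everywhere, the simulation is responsible. If it is high in just one embedding, that reduction is responsible. Two or three components are often insufficient, so I will add more as fates increase and see whether the answer changes.

Next I will graph the ratio against fork count, and accuracy against the ratio within each count. Sizes with few bridges will form the acceptance set, and the others will go in an appendix. I will build a second set in PROSSTT and inspect it the same way, keeping cells per branch constant throughout.

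Branch calls get scored by normalized mutual information, which punishes both splits and merges. Ordering gets scored on the longest true trajectory, since parallel branches have no shared order, as gamma = (C − D)/(C + D), with C concordant and D discordant cell pairs.

The guide will favour a tool only if it wins on clean trees from both simulators. Winning only on bridged trees matters if shoot tips have similar geometry. The evidence for this artefact is limited and my ratio is unvalidated, so our own plots must set the cutoff.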